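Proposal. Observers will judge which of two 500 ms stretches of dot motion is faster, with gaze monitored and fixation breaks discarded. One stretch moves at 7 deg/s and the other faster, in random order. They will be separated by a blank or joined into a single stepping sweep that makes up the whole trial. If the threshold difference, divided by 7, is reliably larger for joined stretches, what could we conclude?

Review. Pursuit could alter retinal speed, but your fixation criterion covers that.

Scoring a whole step can mislead when a smaller difference also gives away the answer. That happens if the step straddles a separate constant comparison: the end speeds differ by half the step, so an ordinary observer can look twice as bad.

Your joined trials contain no such comparison. Both conditions offer just two speeds, and you score the gap between them over the same denominator. Keep that scoring. A larger threshold at matched accuracy would show that these speeds are harder to distinguish when one runs straight into the other, though it would leave the reason open.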